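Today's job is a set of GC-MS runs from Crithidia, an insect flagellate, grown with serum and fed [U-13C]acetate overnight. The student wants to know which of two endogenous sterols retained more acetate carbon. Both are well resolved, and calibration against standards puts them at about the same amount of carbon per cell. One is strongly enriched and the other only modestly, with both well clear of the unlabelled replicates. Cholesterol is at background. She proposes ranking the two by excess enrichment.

Before agreeing, I should think about when such a ranking goes wrong. Excess enrichment is tracer carbon divided by pool carbon, so a much larger pool looks less labelled even when it receives just as much. That happens with total fatty acids in serum-grown cells, where real synthesis can sink into the natural 13C background and a 14C tracer is needed to see it.

Here the two pools contain about the same amount of carbon. The denominators cancel, so the ratio of excess enrichments is roughly the ratio of retained tracer. Both signals are also measurable, and the imported cholesterol has its own peak, so it dilutes neither of them. Radiolabelling would add nothing to this question.

I'll do it her way. For each sterol I'll subtract the mean 13C fraction of the unlabelled cultures, plot the excess with its replicate spread, and take the ratio. My reply will say that the more enriched sterol retained more acetate carbon over the labelling period, and that unlabelled cholesterol behaves as expected for an imported lipid.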